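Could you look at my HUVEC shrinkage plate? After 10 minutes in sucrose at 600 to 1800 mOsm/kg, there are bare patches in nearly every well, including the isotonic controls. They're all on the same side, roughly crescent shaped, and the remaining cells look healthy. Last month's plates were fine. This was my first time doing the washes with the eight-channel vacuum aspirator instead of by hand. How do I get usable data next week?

The aspirator is almost certainly stripping the cells. Crescents on the same side of every well, including controls, fit tips touching or sucking hard beside the monolayer.

Turn the vacuum down until liquid leaves gently, tilt the plate, and keep the tips against the wall, about 1 to 2 mm above the bottom. A spacer on the manifold makes this repeatable. In a 96-well plate, leave 30 to 50 µL behind, then add an extra wash and allow for that volume diluting your sucrose.

Two other causes are worth covering. Fast aspiration can leave the raised side of each well drying, so empty and refill one column at a time. A refill jet can also peel cells off, so dispense slowly down the wall, using warm buffer containing calcium and magnesium.

Before next week, try a spare plate with isotonic buffer only. Wash a few columns by hand, a few as you did last time, and a few with the gentler settings, checking under the microscope after aspirating and after refilling. Patches beneath the tips mean suction or contact, while damage on the raised side suggests drying.

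If any crescents persist, go back to hand washing, which you know works. I would repeat this plate's measurements, since uneven cell loss will distort any whole-well reading.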